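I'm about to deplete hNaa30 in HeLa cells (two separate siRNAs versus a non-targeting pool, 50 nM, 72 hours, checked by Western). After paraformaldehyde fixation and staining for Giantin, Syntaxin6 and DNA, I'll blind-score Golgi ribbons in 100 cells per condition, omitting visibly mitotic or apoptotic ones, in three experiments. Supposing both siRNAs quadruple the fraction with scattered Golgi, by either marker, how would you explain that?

hNaa30 is the catalytic subunit of NatC, which acetylates proteins beginning with methionine followed by a hydrophobic residue. Some such proteins need that modification to reach membranes, providing a plausible link to Golgi organization. Giantin marks the cis and medial Golgi, while Syntaxin6 marks the trans-Golgi network and some endosomes, so scattering of both suggests a change in the organelle beyond the relocation of one marker.

The main alternative is apoptosis, since hNaa30 loss can promote cell death and caspases dismantle the Golgi by cleaving its structural proteins. To explain the result, however, dying cells with normal-looking nuclei would have to be common. With an illustrative baseline of 10% scattering, they would need to make up roughly a third of the scored population. Caspase activation is generally followed by rounding and chromatin condensation within an hour or two, whereas deaths after knockdown are spread over days. Few cells should occupy that brief window at fixation, and the visibly apoptotic ones are excluded. A small contribution is plausible, but a fourfold increase from this source is unlikely.

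An off-target effect is also a weak explanation, because two different sequences would have to produce the same phenotype independently, with the Western confirming that both deplete the intended protein.

The likeliest explanation is therefore that hNaa30 is needed to maintain a compact Golgi ribbon in interphase HeLa cells, probably through N-terminal acetylation of one or more trafficking proteins. The small GTPase ARFRP1 is a good candidate, since its Golgi targeting is linked to an acetylated N-terminus and it helps recruit ARL1 and golgins. The experiment would support the requirement for hNaa30 without identifying the substrate. Examining ARFRP1 localization and comparing rescue by siRNA-resistant wild-type and catalytically inactive hNaa30 would test that mechanism.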